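A plant microscopist would naturally assume that, since chlorophyll glows red, a green ring around a chloroplast must be GFP. But chloroplasts can make that ring unaided, placing a tagged protein where it isn't. Knowing a material's best-known colour doesn't tell you which channels it leaves clean, which matters for requests like this one to our facility.

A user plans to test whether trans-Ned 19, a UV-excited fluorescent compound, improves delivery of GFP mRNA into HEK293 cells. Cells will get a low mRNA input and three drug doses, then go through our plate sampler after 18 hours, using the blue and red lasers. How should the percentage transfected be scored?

These cells also hold a fluorescent material that supposedly belongs elsewhere in the spectrum. The drug stands where the chloroplast did, and untransfected cells that it brightens would be the false ring, suggesting better delivery. The difference is that you add this background in varying amounts, so a single untagged control won't do.

Trans-Ned 19 can be picked up as GFP even with UV off, making a vehicle gate report a repeatable increase with dose. To learn whether it affects your cells, bring us mock-transfected wells for vehicle and every dose, incubated and washed like the rest. We will acquire them at identical settings, gate each at its 99.5th percentile, and score your transfected wells against their own dose's gate.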